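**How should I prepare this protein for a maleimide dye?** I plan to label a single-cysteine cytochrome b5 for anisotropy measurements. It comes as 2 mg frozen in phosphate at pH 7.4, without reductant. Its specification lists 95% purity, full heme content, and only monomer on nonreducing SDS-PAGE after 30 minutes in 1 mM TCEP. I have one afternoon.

**Best answer.** You are trusting a reactive step to make just one product, and such steps can make convincing impostors. PCR of unspliced plant bZIP60 template, for instance, yields a little product of the spliced size, probably because of hairpins.

For dye to end up mainly in the wrong place, the cysteine must be unavailable or the reaction prolonged. Some b5 disulfide dimers resist TCEP and need about 10 mM DTT, and overnight labeling then decorates lysines, giving a probe that still responds in binding assays.

Your specification, however, shows that TCEP frees this protein's thiol, so use it. Reduce with 1 mM for 30 minutes, desalt, and immediately add fivefold dye. After two hours at room temperature, remove the free dye and measure incorporation as usual.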